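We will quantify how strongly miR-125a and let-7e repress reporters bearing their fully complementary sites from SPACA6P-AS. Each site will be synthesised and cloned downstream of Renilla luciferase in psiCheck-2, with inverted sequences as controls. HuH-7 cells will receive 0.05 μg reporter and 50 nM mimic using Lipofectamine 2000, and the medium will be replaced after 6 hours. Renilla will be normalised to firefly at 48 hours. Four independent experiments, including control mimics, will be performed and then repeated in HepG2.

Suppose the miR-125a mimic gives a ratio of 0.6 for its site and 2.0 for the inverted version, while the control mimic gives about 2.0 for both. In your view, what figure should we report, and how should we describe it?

In psiCheck-2, the inserted site lies in the Renilla 3′ UTR, while firefly on the same plasmid corrects for transfection efficiency. A fully complementary site allows miRNA-loaded Argonaute 2 to cleave the Renilla transcript. The inverted insert and control mimic test for nonspecific effects, and since all three control ratios are about 2.0, the reduction requires both miR-125a and its correctly oriented site.

Folding or bound proteins could make this site less accessible in full-length SPACA6P-AS. That would matter for a claim about the native RNA, but your stated aim is to quantify reporter repression, which this design measures directly.

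Report 70% repression, or about 3.3-fold, since 0.6/2.0 leaves 30% of control activity. Calculate this within each experiment and give the mean and variation across the four, keeping HepG2 and let-7e results separate. Suitable wording would be: “In HuH-7 cells, 50 nM miR-125a mimic reduced normalised activity of the reporter bearing its SPACA6P-AS site by 70% at 48 hours relative to control mimic, without affecting the inverted-site reporter.”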